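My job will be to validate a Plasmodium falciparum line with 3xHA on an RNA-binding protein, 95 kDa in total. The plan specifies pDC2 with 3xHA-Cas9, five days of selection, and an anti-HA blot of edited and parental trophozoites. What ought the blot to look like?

Only size will connect the band to my protein, and molecules of equal size read as one. Antibody Fab preparations can look pure for that reason while containing inactive heavy-chain pairs of matching weight.

My equivalent would come from Cas9, which also bears HA and can stay expressed after selection. It runs near 168 kDa and can leave a presumed fragment near 95 kDa. So I could get a convincing band and an empty parental lane even if my protein isn't made.

I'll add trophozoites expressing the same Cas9 and no other HA protein, confirm their 168 kDa band, and run the gel further. Only a band missing from both controls will count. With sizes this close, I may need a target-specific antibody or a clone verified to have lost Cas9.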